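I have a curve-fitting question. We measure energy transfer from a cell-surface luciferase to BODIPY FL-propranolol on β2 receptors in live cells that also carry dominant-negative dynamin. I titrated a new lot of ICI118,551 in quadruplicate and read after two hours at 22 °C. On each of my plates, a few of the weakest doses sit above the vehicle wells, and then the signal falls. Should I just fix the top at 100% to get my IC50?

No. Keep those points and repeat the experiment with the two-hour incubation on ice. Fixing the top would hide a reproducible response that a simple competition model cannot describe.

Low doses of this inverse agonist increase β2 bystander BRET at room temperature even with endocytosis inhibited. The readout grows with surface receptor density, and your dynamin mutant does nothing to prevent new arrivals. Whether the drug really recruits receptors is unproven, but cold incubation restores the expected shape for this pair.

Use 300 nM tracer, and keep a matching plate at 22 °C for comparison. Add substrate and read quickly, without washing. Subtract the ratio of wells lacking tracer, then scale to tracer plus vehicle. Should the bump survive chilling, look for optical interference using cells with no transfected receptor.

Once the curve only descends, a one-site fit should give an IC50 around 10 nM. Make sure that it holds with longer on ice, and record the temperature. If you also want Ki, divide IC50 by (1 + [tracer]/Kd), using a cold-measured Kd.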